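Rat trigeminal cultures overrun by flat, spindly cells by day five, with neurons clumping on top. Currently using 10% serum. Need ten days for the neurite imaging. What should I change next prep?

Those are most likely Schwann cells, satellite glia and fibroblasts thriving on the serum, so I'd go serum-free and add a short antimitotic pulse. The clumping should ease too, since neurons get dragged together as the sheet beneath them grows.

Use Neurobasal (Neurobasal-A for postnatal or adult tissue) with 2% B-27, GlutaMAX and 25 to 50 ng/mL NGF. Embryonic and neonatal neurons need the NGF, while adults can manage without it if it would confound your neurite measurements. If serum helps attachment, keep it for the first two to four hours only. Add 1 to 2 µM AraC the day after plating, wash it out after 48 hours, then change half the medium every two or three days. If AraC makes the neurites bead, use 10 µM each of FUdR and uridine, which is usually gentler and can stay in longer.

It also helps to plate fewer unwanted cells. Trim the nerve roots and sheath closely, and spin the suspension through 15% BSA or a Percoll gradient to remove myelin and some small cells. If fibroblasts persist, preplate on uncoated plastic for an hour and collect what floats, accepting some neuron loss.

With fewer glia, the coating matters more. Use 0.1 mg/mL poly-D-lysine, rinse well, then add 10 µg/mL laminin and don't let it dry. Plate sparsely, starting around 2,000 neurons per 12 mm coverslip, so the neurites remain traceable.

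Next prep, compare serum-free alone, with AraC and with FUdR. By day five you should see which is the mildest that works. A few remaining glia are fine and help the neurons reach day ten.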